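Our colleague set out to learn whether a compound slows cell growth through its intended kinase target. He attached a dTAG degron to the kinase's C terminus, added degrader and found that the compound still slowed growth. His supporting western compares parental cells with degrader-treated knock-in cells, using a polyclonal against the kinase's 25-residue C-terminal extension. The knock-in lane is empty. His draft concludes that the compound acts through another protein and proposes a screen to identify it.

Postpone the screen until the tagged kinase has been seen without degrader and shown to fall with it. The argument for another target requires the kinase to be absent, yet this western could look identical with the kinase fully present. A polyclonal against so short a segment may bind mainly at the free carboxyl end, which tagging eliminates. Keeping all 25 residues and denaturing the protein does not guarantee recognition. Such failure has been observed, although its prevalence is unknown.

He should run parental, vehicle-treated knock-in and degrader-treated knock-in lysates on paired membranes, comparing his polyclonal with an N-terminal antibody. The vehicle lane must contain a band heavier than the native kinase by the degron's mass. Any antibody that misses this band cannot measure its loss, and if both miss it, expression itself is unverified.

With a suitable antibody, the fraction lost is 1 − (degrader / vehicle), corrected for loading. Dilutions of the vehicle lysate will establish linearity and sensitivity. He should also look for shorter products that might retain the catalytic domain. The growth result points to another target only if the kinase is substantially depleted throughout the assay.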